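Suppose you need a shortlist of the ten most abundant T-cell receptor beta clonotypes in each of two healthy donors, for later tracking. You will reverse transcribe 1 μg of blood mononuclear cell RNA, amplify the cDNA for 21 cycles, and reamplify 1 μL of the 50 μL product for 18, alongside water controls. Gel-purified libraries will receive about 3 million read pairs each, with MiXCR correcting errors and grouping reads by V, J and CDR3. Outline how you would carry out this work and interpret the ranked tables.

Each T-cell clone carries a characteristic rearranged beta chain, so its share of the reads approximates its share of the receptor transcripts. As a rough estimate, 1 μg of mononuclear cell RNA represents a million cells, about half or more of them T cells, and yields at least 100,000 usable beta-chain cDNAs. The largest clones in healthy adults typically make up a few tenths of a percent to several percent, so each starts with hundreds to thousands of molecules.

Could chance over 39 cycles decide which clones come out on top? That would require them to pass through a stage with only a few copies. A clone starting with 200 molecules has a sampling error of about 7%, and random differences in early amplification average out across those molecules. After 21 cycles, each template has many thousands of descendants, so transferring one fiftieth creates no new bottleneck. At 3 million read pairs, a 0.2% clone then receives about 6,000. Noise can swap close neighbours, including those around tenth place, but will not lift a rare clone to the top.

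Go ahead as planned. Reverse transcribe each donor's RNA, amplify the beta chains for 21 cycles, and add sample indexes and adapters in the 18-cycle reaction. Confirm that the water controls have no product, gel-purify the expected band and sequence. Run MiXCR, retain productive rearrangements and sort each donor's clonotypes by read fraction.

Expect a few expanded clonotypes above a long tail of rare ones. Read the fractions as approximate transcript abundance, and treat nearly equal values as ties. The top ten rows for each donor, recorded with V gene, J gene, CDR3 nucleotide and amino acid sequences and baseline frequency, are your shortlist for tracking.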